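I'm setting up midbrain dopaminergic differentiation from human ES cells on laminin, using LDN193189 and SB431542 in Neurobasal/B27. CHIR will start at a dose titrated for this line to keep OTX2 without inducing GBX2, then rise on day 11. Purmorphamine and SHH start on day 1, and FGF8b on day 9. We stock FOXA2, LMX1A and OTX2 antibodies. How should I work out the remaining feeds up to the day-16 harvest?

Most people would worry first about excess WNT making hindbrain, but you've titrated against that. I'd look instead at your readouts, all of which turn positive before the process is complete. If you optimise against such signals, an insufficient treatment can score as well as a sufficient one. In protein degradation, for example, an enzyme complex with a slightly altered scaffold can pass its assembly and activation checks and still fail to dispose of its target.

Your three antibodies report that patterning is well under way, but leave out EN1, which is part of full midbrain identity. They could persuade you that a week of purmorphamine is enough, and you would overcount your finished progenitors.

As it happens, Hedgehog stimulation can still have work to do after FOXA2 fills the dish. Continued purmorphamine can give many more EN1-positive cells while all three of your percentages remain level. We don't know why, and the gain in your line needs checking.

Buy an EN1 antibody, and start with 2 µM purmorphamine and 100 ng/mL SHH in every feed from day 1 to harvest. Alongside, run wells that lose only purmorphamine on day 7, and fix both sets on day 16. Repeat for at least three differentiations. Because anterior hindbrain also expresses EN1, confirm that the positive cells carry OTX2. Then choose the duration that reliably gives the largest EN1/LMX1A double-positive share of all nuclei without sacrificing FOXA2.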